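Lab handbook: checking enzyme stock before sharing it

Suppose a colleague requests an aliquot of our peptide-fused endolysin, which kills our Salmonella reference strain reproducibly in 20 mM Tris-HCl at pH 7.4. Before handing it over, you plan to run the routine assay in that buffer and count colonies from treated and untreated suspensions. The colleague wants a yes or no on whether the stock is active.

Extra buffers and pH values matter when a candidate is about to be discarded for failing to kill. Tris at pH 7.4 can conceal activity that appears in HEPES or at pH 8.0, an effect established for a single fusion and strain. Our enzyme already kills reliably in the routine buffer, and the request is only for confirmation of activity. One buffer is enough.

1. Wash the reference cells and resuspend them at about a million CFU/mL in 20 mM Tris-HCl, pH 7.4. Washing removes growth medium that would change the assay conditions.

2. Split the suspension and add the routine enzyme dose to one half, keeping salt carryover low. Using the established dose lets you judge the stock under conditions where it should work.

3. Add an equal volume of enzyme-free storage buffer to the other half. This reveals any loss of viability caused by the liquids or the handling.

4. Plate both halves immediately, incubate at the routine temperature for the full routine time, and plate again. The first count verifies the inoculum, and waiting the full time avoids reading before killing develops.

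5. Subtract the treated log10 count from the control log10 count. This gives the reduction attributable to the enzyme. If treated plates are blank, use the detection limit and report a minimum reduction, since zero has no logarithm.

6. Check that the control stayed viable. If it died, repeat the run, because losses in the treated half cannot then be credited to the enzyme.

7. Confirm the result with independent cultures, so that the answer does not rest on one cell preparation.

When the stock gives its usual killing and the controls hold steady, record it as active and send the aliquot with a note of the assay conditions.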